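No signal, so no binding: that quick reading can cost a sensor developer a good aptamer. Aptamers are short DNA strands whose change of shape on binding can be detected electrically. At some temperatures the signal vanishes or reverses although binding continues, probably because the free strand starts from a different shape.

A biochemist can be misled too. The protease caspase-8 cuts the cell-death protein gasdermin E weakly in ordinary buffer, but much better at the mild acidity that stressed cells can reach. We don't know why. What links these cases is that candidates get judged at one setting, and those suited to another lose out.

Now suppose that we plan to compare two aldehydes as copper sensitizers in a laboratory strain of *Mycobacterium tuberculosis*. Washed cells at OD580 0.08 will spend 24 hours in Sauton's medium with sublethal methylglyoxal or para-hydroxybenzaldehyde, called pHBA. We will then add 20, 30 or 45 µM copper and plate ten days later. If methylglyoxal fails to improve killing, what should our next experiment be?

Where the others fixed temperature or acidity, we have fixed the clock. The resemblance is one of design, so it tells us what to vary without telling us what we will find. For these compounds, the known behavior is that our schedule favors pHBA, while methylglyoxal leaves more survivors than copper alone. We could easily write it off.

Yet methylglyoxal sensitizes when it is added together with copper. Timing reverses its effect, perhaps because advance exposure induces defenses, though that is unproven. Nor should we move everything to simultaneous addition, since pHBA then appears protective. Next time, give 1.2 mM pHBA its 24-hour lead, and add a fresh, nontoxic dose of methylglyoxal at the moment the copper goes in. Keep a pretreated methylglyoxal arm for comparison, and judge each schedule against its own untreated, aldehyde-only and copper-only wells.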